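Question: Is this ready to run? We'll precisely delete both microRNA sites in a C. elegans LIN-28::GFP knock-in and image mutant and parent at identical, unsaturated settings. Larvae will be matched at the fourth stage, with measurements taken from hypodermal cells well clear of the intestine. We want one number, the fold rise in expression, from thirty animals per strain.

Best answer: Gut autofluorescence would be the standard complaint, but your choice of cells avoids it.

You are combining a tag with a mutation, and extra bulk or stickiness can change what a mutation seems to do. An overproduced mutant kinase can collect at ciliary tips as a GFP fusion and not as a red one, possibly because GFP clings to itself. Your own fusion is known to be slightly weak, enough to hide the developmental delay that this deletion causes in untagged worms.

To be misled by that, however, you must be drawing a conclusion about what the extra protein does. You are asking how much appears. The weakness may well be present, but a less active LIN-28 still fluoresces, and both strains make the same fusion.

Go ahead with the tagged pair. Subtract background, divide mutant fluorescence by parental fluorescence for the same stage and cell type, and report that as fold derepression.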